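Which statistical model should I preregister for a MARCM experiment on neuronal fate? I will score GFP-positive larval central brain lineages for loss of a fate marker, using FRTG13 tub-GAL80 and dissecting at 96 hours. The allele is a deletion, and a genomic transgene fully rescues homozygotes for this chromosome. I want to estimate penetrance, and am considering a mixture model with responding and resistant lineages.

Most people would ask about second-site mutations on the arm, but your complete rescue answers that.

Look instead at how a lineage gets into the dataset: it shows one proxy for its identity. If another population shows that proxy too, its traits will appear as variation within yours. Archaeologists risk this with ancient faeces, which can have human-looking lipids yet abundant dog DNA, possibly through shared food, so that apparent variety in human diet may be partly canine.

In the larval central brain, GFP is such a proxy. Neuroblasts often cease expressing a perfectly intact tub-GAL80, probably epigenetically, and the whole subsequent lineage is labelled while still heterozygous. Your model would call these lineages resistant and understate penetrance.

Preregister a genotyping rule first. Require loss of the gene product, or of a GAL4-independent marker distal to the FRT on the GAL80 arm, judged blind to fate. Estimate penetrance among those clones, bootstrapping over brains.

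Also record neuroblast clones per lobe in matched unshocked siblings (b) and induced larvae (m), counting empty lobes. The false fraction f is roughly b/m. If verification proves impossible, show (observed − f × control)/(1 − f) beside the raw frequency, assuming normal heterozygotes and unchanged background after induction. Fit a resistant class only if normal-looking clones clearly exceed what f explains.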